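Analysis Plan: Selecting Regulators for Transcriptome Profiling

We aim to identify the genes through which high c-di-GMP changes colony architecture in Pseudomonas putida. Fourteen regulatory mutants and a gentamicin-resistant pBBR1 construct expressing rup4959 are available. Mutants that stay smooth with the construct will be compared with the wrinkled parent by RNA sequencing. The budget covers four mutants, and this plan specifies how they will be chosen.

Selection depends on every candidate having a working cyclase. Otherwise, expression differences caused by lower c-di-GMP would be credited to the missing regulator. We will avoid electroporation, which reportedly rearranges these plasmids, and use conjugation, which reportedly does not. The evidence comes from a single laboratory and gives no frequency.

For each triparental mating, we will combine 0.75 mL each of overnight recipient, E. coli donor and pRK600 helper cultures. Washed cells will be resuspended in 50 µL LB and incubated overnight at 30°C on a filter on LB agar. We will select on nitrofurantoin (100 µg/mL) and gentamicin (50 µg/mL), including wild-type, empty-vector and single-parent controls. At least 50 exconjugants per strain will be streaked and classified after 48 hours.

Resistance and colony PCR can both miss damage, so smooth candidates will undergo whole-plasmid sequencing. Each will then be cured by unselected growth, checked for plasmid loss and mated again, with another 50 exconjugants scored. Uniformly restored wrinkling will exclude a candidate. Only persistently smooth mutants rescued by complementation will proceed to RNA sequencing.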